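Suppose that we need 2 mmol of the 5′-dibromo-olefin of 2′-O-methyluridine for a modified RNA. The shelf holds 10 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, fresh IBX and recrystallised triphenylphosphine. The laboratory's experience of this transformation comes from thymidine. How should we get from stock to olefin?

Any route will create a highly reactive group in a molecule that has other reactive sites. A close relative is an uncertain guide to such a step, because one substituent can change a molecule's shape and bring those sites together. Here the 2′-methoxy group may pucker the sugar so that uracil reaches the new aldehyde. That explanation is unproven, but copying the thymidine route gives mostly a polar dead end, and would waste the stock.

Benzoylate N3 while the trityl is still on, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours. Then detritylate, oxidise with IBX, and add the crude aldehyde to premixed CBr₄ (2 equivalents) and PPh₃ (4). Expect 50–55% over those last two steps and about 35% overall, so commit about 6 mmol after a small pilot.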